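Organoid assays are meant to measure how readily cells grow into miniature tissues. I read that rich medium designed for adult mouse pituitary suppresses newborn cells, hiding their large advantage, possibly because they already make several of its supplements.

Likewise, the fibroblasts that support tissue-derived lung cells make stem-cell-derived ones lose their identity markers, so matched cultures understate the resemblance. Both times, conditions chosen for one group penalise another.

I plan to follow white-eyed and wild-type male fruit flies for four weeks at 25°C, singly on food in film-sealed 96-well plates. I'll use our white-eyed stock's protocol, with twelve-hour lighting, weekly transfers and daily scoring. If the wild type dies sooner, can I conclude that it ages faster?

I too am borrowing one group's routine, so a poor fit could pass for poor biology. Weekly transfer is my adult medium, and the wild type my newborn cells. I could underestimate its lifespan, so that conclusion wouldn't follow.

In sealed wells, the danger seems to be condensed water rather than dry food, and strains tolerate it unequally. Bigger wells don't help and may hurt older flies, whereas fresh plates every 2–3 days improve sensitive strains' survival. Unlike the lung cultures, both groups can share the remedy. I'll transfer both on Monday, Wednesday and Friday, keep weekly plates and ordinary vials alongside for all four weeks, and distrust any gap that narrows with frequent changes.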